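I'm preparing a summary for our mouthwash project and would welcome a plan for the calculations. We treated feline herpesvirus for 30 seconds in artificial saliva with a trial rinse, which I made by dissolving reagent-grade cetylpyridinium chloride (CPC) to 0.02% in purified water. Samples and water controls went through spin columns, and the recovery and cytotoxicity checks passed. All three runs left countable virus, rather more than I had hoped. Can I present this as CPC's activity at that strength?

A hasty summary might explain away the surviving virus as a formulation effect and suggest that CPC itself is stronger. That concern belongs to finished products whose other ingredients, such as benzoate, can suppress the active. You made your rinse from CPC and water, so there is no excipient to remove or add back. Your measurement already describes CPC alone, and the ordinary analysis applies.

1. For each run, calculate log10(control titer / treated titer), using the water control that went through the same column procedure.
2. Give the three log reductions with their mean and standard deviation. Since virus remained countable, you can report estimates instead of lower bounds.
3. State the virus, temperature, saliva load, contact time and final CPC concentration after mixing. Include the detection limit and your recovery and cytotoxicity checks.
4. Compare the reduction with your project's target, and say plainly if it falls short.

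You can present this as CPC's in vitro activity under those conditions. How long it acts in a mouth would need separate clinical testing.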